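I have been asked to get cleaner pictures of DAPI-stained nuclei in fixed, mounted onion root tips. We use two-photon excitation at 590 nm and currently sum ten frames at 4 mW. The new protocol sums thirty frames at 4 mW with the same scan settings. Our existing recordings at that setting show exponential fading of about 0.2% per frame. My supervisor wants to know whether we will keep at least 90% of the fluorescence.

Would I need a bleaching exponent for this? It matters when power changes, because assuming a cubic law can greatly overstate how much faster mounted DAPI will fade. Here both protocols run at 4 mW. The power ratio is one, so every exponent gives the same answer, and our measured rate applies directly.

I can use the ordinary calculation. The fraction lost is 1 − exp(−kN), and with k = 0.002 and N = 30, that is about 6%. We keep roughly 94%, so I will go ahead with thirty frames.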